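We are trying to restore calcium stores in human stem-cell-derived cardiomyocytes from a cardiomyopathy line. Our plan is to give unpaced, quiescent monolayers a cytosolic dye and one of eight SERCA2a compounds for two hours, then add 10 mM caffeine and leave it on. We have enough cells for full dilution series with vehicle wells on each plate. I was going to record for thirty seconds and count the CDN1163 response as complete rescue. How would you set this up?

Measure rescue against vehicle-treated cells, and check the decay in every well before trusting its peak. In HL-1 cells, CDN1163 can extend half-decay from a few seconds toward a minute as the dose rises. SERCA activation alone need not do that, since clearance in sustained caffeine depends mainly on the Na⁺/Ca²⁺ exchanger. Delayed clearance enlarges the area and perhaps the peak, so your definition of complete rescue could make a clean compound look inadequate.

The evidence comes from one cell line under limited conditions, so start by piloting vehicle and your highest CDN1163 concentration in the human cells. Allow two to three minutes, because thirty seconds could miss the halfway point. Take a 10 s baseline and sample at least every 2 s.

On the main plates, extract two values per well. The amplitude score is 100 × ΔF / mean vehicle ΔF from the same plate, with ΔF equal to peak minus baseline. Half-decay is the interval between the peak and the return to baseline + ΔF/2. Enter unfinished decays as longer than the time observed after the peak.

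Use a dose-dependent rise in CDN1163 amplitude simply as a sign of a responsive plate. Next, graph both values by concentration for each candidate. A larger release with vehicle-like decay supports improved loading, while marked slowing makes that dose confounded. You can start with a limit of twice the vehicle half-decay, but it is unvalidated and should be tuned to your replicates.

Order the compounds by greatest amplitude and EC₅₀ across acceptable doses. Curves that never level off get no EC₅₀, and bell-shaped ones need their own category.

Finally, test the leaders for thapsigargin-sensitive activity in an NADH-coupled ATPase assay on cardiac microsomes, accepting that their order may change. Measure the exchanger directly before calling any compound an inhibitor of it.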